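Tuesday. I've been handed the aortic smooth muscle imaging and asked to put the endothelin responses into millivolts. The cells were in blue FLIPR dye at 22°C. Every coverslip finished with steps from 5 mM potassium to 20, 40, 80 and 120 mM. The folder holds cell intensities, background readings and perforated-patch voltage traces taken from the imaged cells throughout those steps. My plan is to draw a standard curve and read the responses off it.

Is there any reason to distrust the voltage axis? These curves go wrong when the step voltages are calculated from assumptions that don't suit the cells. Goldman-Hodgkin-Katz with borrowed permeabilities can squeeze the axis and make responses look small. Nernst stretches it and makes them look large if potassium doesn't dominate the potential.

But here an electrode was recording during every step. I have the voltages those very cells reached, whatever their permeabilities, so neither error can enter. The ordinary standard curve is right.

I'll subtract background, take F0 in 5 mM potassium, and pair each fluorescence plateau, about 30 seconds in, with the recorded voltage change. Then I'll regress ln(F/F0) on that change for each preparation and make sure it's straight. Calling the slope b, each endothelin response is ΔV = ln(F/F0)/b.

There's nothing to gain from swapping measured voltages for predicted ones, and no correction factor to apply. I'll run the fits this afternoon and label the figure as change in membrane potential.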